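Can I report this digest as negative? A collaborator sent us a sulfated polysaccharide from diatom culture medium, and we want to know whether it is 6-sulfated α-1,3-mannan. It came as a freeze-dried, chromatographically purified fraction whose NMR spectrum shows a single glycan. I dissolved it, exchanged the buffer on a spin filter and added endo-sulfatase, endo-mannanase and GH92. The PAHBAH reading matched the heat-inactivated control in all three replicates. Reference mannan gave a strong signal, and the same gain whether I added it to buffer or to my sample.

Your starting material is a single, already purified glycan, and that decides the matter. Yes, you can report the mannan as not detected.

Negatives from these enzymes are untrustworthy when the sample is whole culture medium that has only been concentrated and desalted. Those steps retain the other secreted polymers, and active enzymes can fail entirely on the mixture until the mannan is enriched by anion exchange. The inhibitor has not been identified, although other sulfated glycans are suspected. Your collaborator has already done the separation, so another column would only cost you material.

Finish the analysis in the ordinary way.

1. Record the digestion conditions. Suitable ones are 0.01–0.1 mg/mL enzymes in 10 mM MOPS at pH 7.5, with 0.5 M NaCl and sea salts to supply calcium. Your reference digest shows that the enzymes worked.

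2. Keep PAHBAH as the readout. The main product would be mannose-6-sulfate, which is a reducing sugar and therefore registers. Only a free-mannose assay would require an additional exo-acting sulfatase.

3. Subtract the heat-inactivated control from each sample reading. In your case, the difference is indistinguishable from zero.

4. Digest a dilution series of reference mannan under the same conditions. Use that curve and the scatter of your blanks to state the smallest amount you could have seen.

5. Report spike recovery as the signal gain in the sample divided by the gain in buffer. Your equal gains give about 100%, which confirms that nothing in the tube is suppressing the reaction.

You can then write that 6-sulfated α-1,3-mannan was not detected in this fraction, and give the detection limit. Keep the claim that narrow. The polymer could still be a mannan with different linkages or sulfate positions, and the result says nothing about other fractions from the same culture.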